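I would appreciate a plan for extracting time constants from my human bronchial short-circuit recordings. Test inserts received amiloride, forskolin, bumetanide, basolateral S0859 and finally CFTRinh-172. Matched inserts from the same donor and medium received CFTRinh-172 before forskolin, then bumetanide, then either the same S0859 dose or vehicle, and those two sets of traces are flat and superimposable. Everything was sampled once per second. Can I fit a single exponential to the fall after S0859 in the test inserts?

Traces like yours arise because anion secretion through CFTR depends on supply across the basolateral membrane. Amiloride removes sodium absorption, forskolin activates CFTR, and bumetanide cuts chloride loading. S0859 then inhibits bicarbonate uptake, and the current relaxes to a lower level.

A direct fit becomes misleading when S0859 also evokes a brief opposing rise, as it can in human bronchial cultures. That rise is tentatively attributed to calcium-activated chloride channels, and it shows up even with CFTR blocked. Your blocked inserts responded to S0859 just as they did to vehicle, at the same dose and under the same conditions. There is nothing to correct, so go ahead with the ordinary fit.

1. Confirm that each test trace had levelled off after bumetanide, and average that stretch to obtain the starting current, I₀.

2. Set time zero at the S0859 addition. Use all the data from the completion of mixing until just before CFTRinh-172.

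3. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the new steady current and A is the size of the decaying component. Fit each insert separately and inspect the residuals as you normally would.

4. Take the current after the final CFTRinh-172 addition as the zero level, Iz. The fraction of post-bumetanide CFTR current removed by S0859 is (I₀ − I∞)/(I₀ − Iz).

5. Summarise τ and that fraction across inserts, with their spread, and state that they come from one donor.

Describe τ as an apparent time constant, because it includes the time the drug takes to cross the support and reach its target. Also avoid calling the leftover current bicarbonate-independent, since carbonic anhydrase continues to generate bicarbonate inside the cells. The recordings you already have are sufficient for this analysis.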